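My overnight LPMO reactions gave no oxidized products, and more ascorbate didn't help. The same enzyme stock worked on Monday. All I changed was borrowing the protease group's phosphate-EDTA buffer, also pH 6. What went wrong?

The EDTA is almost certainly the problem. An LPMO needs a single, exposed copper ion in its active site, and a large excess of EDTA can strip it out. Extra ascorbate cannot help an enzyme that has no copper to reduce. EDTA also suppresses the copper-catalyzed ascorbate oxidation that supplies much of the hydrogen peroxide the enzyme uses. Phosphate at pH 6 is normally fine.

Go back to Monday's buffer, or make fresh 50 mM phosphate or Bis-Tris at pH 6 without EDTA, and use freshly dissolved ascorbate at 1 mM. What else you need depends on where the borrowed buffer went:

- If it only went into the reactions, your stock should be fine and you can simply repeat them.
- If you suspended or washed the substrate in it, prepare a new batch, since even a small carryover can exceed the enzyme concentration.
- If you diluted or exchanged the stock into it, desalt into EDTA-free buffer, add a two- to threefold molar excess of copper sulfate over enzyme, and leave it for 30 minutes at room temperature. Then desalt again. Bis-Tris or MES is better for this step because copper phosphate is poorly soluble.

To confirm the cause, run the untouched stock in Monday's buffer and the borrowed buffer side by side, with a control lacking ascorbate. Sample after two to four hours and again the next morning. Products in Monday's buffer alone settle it. If both fail, try a fresh enzyme aliquot or reload the copper, and rerun one of Monday's samples to check the detection.

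I wouldn't try rescuing the failed reactions by adding copper. You would have to saturate the EDTA almost exactly, and any surplus copper burns through ascorbate and makes enough peroxide to damage the enzyme.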